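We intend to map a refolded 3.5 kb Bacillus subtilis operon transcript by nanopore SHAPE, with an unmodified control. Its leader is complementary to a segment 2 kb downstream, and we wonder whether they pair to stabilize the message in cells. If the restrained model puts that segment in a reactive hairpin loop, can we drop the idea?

You would be dismissing a candidate on its appearance in one assay, before testing its activity. That selectively loses real cases too faint to show. Mammary progenitors get undercounted this way: some make clones too small to see, although their wells yield colonies when replated.

Your reactive loop may be such a well. A contact made briefly or with protein assistance would probably leave little protection in purified RNA, so you could discard a real stabilizing element. With your organism and readout, that remains a suspicion.

Keep the candidate. The model describes the prevailing refolded structure, functional partners can sit in loops, and resampling may never reveal them. Fold without SHAPE or a distance cap to gather further candidates, ignoring reactivity when ranking them. Then disrupt each strand and check whether restoring complementarity rescues the half-life.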